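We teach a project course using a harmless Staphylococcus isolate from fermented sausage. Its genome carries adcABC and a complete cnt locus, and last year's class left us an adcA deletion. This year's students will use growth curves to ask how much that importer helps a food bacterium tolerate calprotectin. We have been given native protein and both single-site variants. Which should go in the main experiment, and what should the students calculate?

The customary choice is the zinc-only variant, because it seems to remove distractions, but it may change which importer the cells need. Native calprotectin also holds manganese and ferrous iron. Left in solution, those metals appear to obstruct zinc delivery by the Cnt metallophore, making AdcA look necessary where it would otherwise be dispensable.

Build the main experiment around native protein. Have everyone use one batch of medium, with no excess manganese, and dilute the protein to cover everything from strong inhibition of the parent to none. Students should divide each blank-corrected density by that strain's protein-free density to get R. The defect at each dose is 1 − R(mutant)/R(parent).

One group can then compare the two variants at equal concentration, which matches their nominal zinc capacity. A defect confined to the zinc-only variant points toward the metals it leaves behind. Keep three separate graphs, since each protein creates its own metal environment.

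This concern rests on limited evidence from S. aureus, so that comparison will also tell the class whether it applies to your isolate.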